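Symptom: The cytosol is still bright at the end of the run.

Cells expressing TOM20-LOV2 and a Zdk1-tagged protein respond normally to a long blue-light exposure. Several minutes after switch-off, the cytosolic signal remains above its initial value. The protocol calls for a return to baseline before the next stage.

Most people first try a faster-reverting LOV2 mutant. Wild-type LOV2 already resets within tens of seconds, so speed is unlikely to help. Suspect the plain anchor, whose aggregation can hinder rebinding while sparing release.

Inspect for clumps, and add a spacer of coiled-coil linker, moxBFP and coiled-coil linker between TOM20 and LOV2. Allow about half an hour of darkness. Start with twice the cells required, since perhaps half will still fail. Continue only with those whose mitochondria regain cargo, and report the rest. Evidence across cargoes is lacking, so test the fix at your usual exposure.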